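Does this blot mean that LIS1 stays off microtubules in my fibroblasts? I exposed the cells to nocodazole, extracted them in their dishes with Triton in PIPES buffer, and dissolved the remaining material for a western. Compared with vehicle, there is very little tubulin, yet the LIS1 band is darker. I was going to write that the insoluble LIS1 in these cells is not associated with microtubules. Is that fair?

People usually expect every microtubule binder to fall with tubulin, but that assumes the remaining structures ignore the drug. Your dishes retain nuclei, and nocodazole can increase residual LIS1, dynein, dynactin and BICD2, apparently through recruitment to the nuclear envelope. That gain can outweigh a real loss from microtubules, so your darker band shows only net redistribution. Confirm the location in your fibroblasts by staining LIS1 with and without nocodazole, in both extracted and unextracted cells. A brighter nuclear outline that withstands Triton supports relocation and leaves microtubule binding possible.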